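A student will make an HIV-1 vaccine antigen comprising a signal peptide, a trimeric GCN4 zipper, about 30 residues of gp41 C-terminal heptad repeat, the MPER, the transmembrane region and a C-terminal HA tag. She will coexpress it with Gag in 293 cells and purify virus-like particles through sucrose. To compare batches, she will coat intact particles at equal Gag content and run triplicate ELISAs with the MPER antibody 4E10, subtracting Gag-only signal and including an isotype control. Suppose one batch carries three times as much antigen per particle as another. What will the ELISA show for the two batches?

I think of direct ELISA as a method built around purified proteins on plastic. It relies on comparable coating, an accessible epitope and binding that tracks the amount of antigen. Do these particles meet those conditions? Both batches have the same Gag core and host-derived membrane, so equal Gag should coat similar numbers of particles.

Accessibility deserves more thought, because the trimeric zipper could cover the MPER or hold it in a shape that 4E10 binds poorly. But about 30 residues of heptad repeat lie between them, roughly 4 to 5 nm if helical, and 4E10 recognizes the far end of the MPER, next to the membrane. Direct covering seems unlikely. The construct also lacks the N-terminal heptad repeat needed to form the postfusion six-helix bundle. Trimerization might still reduce binding somewhat, but both batches contain the same molecule, so that reduction cancels in the ratio. To spoil the comparison, masking would have to be nearly complete or change strongly with antigen density, and I see no good reason to expect either.

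The other difference from a soluble protein is the membrane, which 4E10 binds weakly in its own right. An isotype control would miss this, but the Gag-only particles supply a similar membrane, so subtracting their signal deals with it. Lipid binding would have to dwarf the much tighter epitope binding to obscure a threefold difference, which is unlikely here.

I therefore expect both batches to bind 4E10 specifically, with the richer batch giving about three times the background-subtracted signal, provided the readings fall within the linear range. A dilution series of the particles will locate that range, and detergent-free washes will keep them intact. The assay is a sound way to compare accessible MPER per unit of Gag between these batches.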